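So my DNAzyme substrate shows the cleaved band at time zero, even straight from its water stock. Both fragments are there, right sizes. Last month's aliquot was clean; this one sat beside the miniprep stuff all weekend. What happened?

Most likely it picked up RNase A from the miniprep kit. The resuspension buffer is loaded with it, and a trace from a glove or pipette is enough. If your substrate has a single ribonucleotide, any RNA cleavage gives the same two fragments as the DNAzyme.

RNase A strongly prefers cutting after C or U, so if your site follows A or G, suspect another RNase, NaOH carryover from the lysis buffer, or stray DNAzyme. A warm weekend in clean water shouldn't do this alone.

To check, run an untouched aliquot beside the bad one with fresh loading buffer. Also incubate good substrate for an hour at 37 °C with a little of the suspect stock, with and without RNase inhibitor, and separately with your water. New cleavage blocked by the inhibitor points to an RNase A type enzyme. A drop of the stock on pH paper will reveal alkali. If even the untouched aliquot is cut, check your loading buffer and heating step before reordering.

Discard the bad tube, since heating won't reliably kill RNase A. Replace the water, clean your pipettes with RNase decontaminant, and use filter tips away from the miniprep bench. Freeze single-use aliquots in nuclease-free water with 0.1 mM EDTA, and keep one as a reference for future gels.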